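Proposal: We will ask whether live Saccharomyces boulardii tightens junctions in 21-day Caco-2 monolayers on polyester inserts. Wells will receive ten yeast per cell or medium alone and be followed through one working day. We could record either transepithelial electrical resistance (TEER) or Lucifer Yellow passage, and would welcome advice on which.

Review: Your control omits the entire organism. Whatever follows from merely adding such material will therefore be credited to its special talents. In fly larvae, locally expressed Dachsous protein seems to reorient distant cells, yet similar shifts occur, for unknown reasons, where it cannot signal.

Here the apparent talent would be tightening. Harmless and pathogenic yeasts alike raise TEER for about six hours, possibly by accumulating on the surface, and can do so while junctions open. A rise would not even establish an intact barrier.

Choose the dye. Add it apically at 1 mg/mL with the yeast, and read basal fluorescence at the start and hourly for at least seven hours. Claim tightening only if the gain is reliably smaller than in control wells. Keep TEER for yeast-free measurements.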